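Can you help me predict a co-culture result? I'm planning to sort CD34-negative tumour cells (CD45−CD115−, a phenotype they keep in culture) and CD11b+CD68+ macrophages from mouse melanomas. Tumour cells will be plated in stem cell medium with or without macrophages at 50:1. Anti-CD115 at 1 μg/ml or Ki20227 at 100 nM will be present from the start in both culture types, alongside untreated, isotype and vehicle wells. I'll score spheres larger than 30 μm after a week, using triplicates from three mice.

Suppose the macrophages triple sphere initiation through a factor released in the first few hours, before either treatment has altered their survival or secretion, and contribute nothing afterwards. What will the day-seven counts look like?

The count traces back to a factor released by macrophages in the first few hours. Under the stated assumption, neither treatment has changed secretion by then, so the same amount enters the medium in every co-culture. Neither agent would be expected to remove it, and any decay or adsorption should be alike across wells. Later macrophage death or suppression comes too late, because their contribution is complete.

The factor then acts on tumour cells, where CD115 blockade could in principle interfere directly. That would require functional receptor on a substantial share of the sphere-forming cells. These cells are sorted as CD115-negative and remain so, making such an effect unlikely. Ki20227 can also inhibit related kinases, including VEGFR2, but this would matter only if sphere formation depended on them. Nothing given suggests that, and the treated monocultures would reveal a general effect on growth.

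Finally, initiated spheres must exceed 30 μm to be scored. Macrophage clumps could enter this count, but at one macrophage per fifty tumour cells they are unlikely to rival a threefold increase. Losing the macrophages should not leave spheres below the threshold either, since they supply nothing to later growth.

If tumour cells alone give N spheres, all monocultures should give about N, and all co-cultures about 3N, whether untreated or given isotype, vehicle, anti-CD115 or Ki20227. The treatments may leave fewer macrophages by day seven without reducing the count. That lack of inhibition would reflect timing and would not show that macrophages are dispensable.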